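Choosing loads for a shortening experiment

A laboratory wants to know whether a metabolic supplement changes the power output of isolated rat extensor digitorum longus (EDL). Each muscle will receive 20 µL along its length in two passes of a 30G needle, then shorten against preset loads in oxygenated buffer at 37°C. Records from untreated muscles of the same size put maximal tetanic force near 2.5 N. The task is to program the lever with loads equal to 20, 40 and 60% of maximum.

A freshly injected EDL is considerably weaker than an untouched one. Two lengthwise 30G passes remove roughly 30% of maximal force, far more than the needle's cross-section suggests. The needle procedure alone produces this loss, and 20 µL of saline adds nothing detectable.

Calculate provisional loads from the injected maximum:

Expected maximum = 0.7 × 2.5 N = 1.75 N.

The loads are therefore 0.35, 0.70 and 1.05 N. Using the untreated records would put the heaviest at 1.5 N, about 85% of the available force. The resulting slow shortening could easily be blamed on the supplement.

The factor 0.7 rests on limited evidence, so pilot untreated, needle-only and vehicle muscles with equal handling times and substitute your own ratio. Keep the number, length and direction of passes constant.

In the main experiment, measure each muscle's maximum after injection at 100–200 Hz and adjust its loads accordingly. Twitches can look normal despite the damage. Compare supplement with vehicle, and report absolute specific force alongside power.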